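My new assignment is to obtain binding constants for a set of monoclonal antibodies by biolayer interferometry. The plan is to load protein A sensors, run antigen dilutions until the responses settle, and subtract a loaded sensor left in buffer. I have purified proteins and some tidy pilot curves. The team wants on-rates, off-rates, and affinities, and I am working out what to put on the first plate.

What I most need to know is whether settling means equilibrium. Some antibodies detach from their capture surface more readily with antigen bound. My reference sees no antigen, so it could look excellent while the sample sheds enough to offset binding. Because the load often dwarfs the antigen response, losing a tenth of it can cost half my signal. Neither subtraction nor division by the reference's remaining fraction repairs that.

First, for every pair, I will put equally loaded sensors into the maximum antigen concentration, an unrelated protein, and buffer. I will also try that antigen on an unrelated antibody.

Second, I will continue far beyond the plateau, allowing up to two hours. On Fc receptors, five to ten minutes might do.

Third, I will examine raw traces for a fall that outruns the reference only with matching antigen. Sinking below the reference would be persuasive, but remaining above it clears nothing.

Fourth, affected antibodies will go onto amine-reactive sensors for covalent measurement. Shorter, more dilute associations would help, but might miss equilibrium.

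Fifth, I will accept long capture runs only once covalent coupling reproduces their shapes and constants. Unaffected pairs can keep ordinary referencing.

If I have to model affected data, I can approximate the subtracted association as

S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)],

with α = 1 − exp(−(kon·C + koff)t).

Here Rm is the amplitude without loss, L is the loading signal, kloss is the complex's release rate, D is the reference's decline, and C is antigen concentration. The binding rate constants are kon and koff, and I must fix koff from covalent data. Starting guesses influence this fit, so it serves only for comparisons.

The evidence is too narrow to say how common release is, and the conformational explanation is unproven. Constant regions do not predict it, so every pair gets its own wells.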